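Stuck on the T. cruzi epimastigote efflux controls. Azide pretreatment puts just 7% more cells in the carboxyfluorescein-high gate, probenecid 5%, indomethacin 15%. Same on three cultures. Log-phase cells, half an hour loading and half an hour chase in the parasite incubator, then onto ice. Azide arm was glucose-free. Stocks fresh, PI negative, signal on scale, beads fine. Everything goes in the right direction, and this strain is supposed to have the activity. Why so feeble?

My best bet is temperature. Your parasite incubator is presumably at about 28°C, where these three inhibitors can look feeble even in epimastigotes with working pumps. They usually show up much better at 37°C, probably because untreated cells export dye faster and pull away from inhibited ones.

To check, load and chase for 30 minutes each at 37°C, with a parallel arm at your usual temperature and matched controls for each. Keep time-zero aliquots on ice, since warming may also alter loading, and compare median fluorescence. That should separate these possibilities, likeliest first:

1. Efflux is too slow. Untreated cells will fade more at 37°C and the gap will open. If so, use 37°C to detect transport, checking motility and PI because it is a heat stress for epimastigotes. Keep the cooler arm for activity at growth temperature. If they suffer, try chasing for two to three hours at 28°C. Prewarm the medium and use a water bath, since tubes warm slowly in air.

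2. Inhibition is incomplete. Both treated and untreated cells will fade. Titrate around 7.5 mM probenecid and 600 µM indomethacin with matched vehicle, as half those doses may do little and much more indomethacin can be toxic. Keep them present through loading, washes and chase. Leave out serum, which binds both. Pretreat with 40 mM azide for an hour. It can wear off, so keep it in, and keep that arm and its control in glucose-free PBS throughout.

3. The gate is hiding the shift. The medians will separate well even though the percentages barely move, as happens when most control cells are already in the high gate. You can check this in your existing files. Gate at each matched control's 95th percentile, report the inhibited to vehicle median ratio, and try fivefold less dye if everything is very bright.

If the cells fade but the gap stays small, try 200 µM MK-571 as a more selective ABCC inhibitor, and iodoacetate at about 1 to 2 mM for stronger energy depletion, again checking PI. Dye loss that survives both suggests leakage or another export route, and I would then compare a low-passage thaw or a second strain.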